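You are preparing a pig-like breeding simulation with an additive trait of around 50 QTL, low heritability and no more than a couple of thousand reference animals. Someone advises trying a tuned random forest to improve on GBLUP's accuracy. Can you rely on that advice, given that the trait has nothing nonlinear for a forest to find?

Yes. Under these simulated conditions a tuned forest predicts breeding values more accurately than GBLUP, and it needs no nonlinear gene action to do so. Small reference populations and heritability around 0.1 strengthen the benefit. It depends on the QTL being few, and ends by 100.

Optimise the forest on its own replicate, then run it and GBLUP on the same fresh replicates. Measure the gain as the paired difference in correlation with a later generation's true values. Use the forest to rank animals for this trait, and keep GBLUP for any highly polygenic ones.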